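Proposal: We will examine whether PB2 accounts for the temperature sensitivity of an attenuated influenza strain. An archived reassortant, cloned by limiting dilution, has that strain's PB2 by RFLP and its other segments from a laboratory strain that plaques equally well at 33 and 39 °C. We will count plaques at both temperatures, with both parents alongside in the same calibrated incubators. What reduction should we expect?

Review: Incubator drift is the obvious objection, and the calibration and parallel parental controls answer it. Less secure is the assumption that a diluted, marker-typed stock is uniform. Dilution can let more than one founder through, and typing a few sites can miss the extra population. A test that suppresses the majority then measures whatever remains.

If PB2 is responsible, a pure stock should drop much as the sensitive parent does. But were a fifth of the particles to carry the other PB2, the count would fall only about fivefold, or 0.7 log10. You might then dismiss the right segment.

Reassortants prepared this way can hold both parental versions at levels that Sanger sequencing detects, probably because several particles seeded the culture, and they often have amino acid changes too. Whether either affects your phenotype needs testing.

Please sequence all eight segments of the assayed passage and your own parental stocks. Read the traces for both alleles at several sites, and list departures from the parents. Plaque-purify again at 33 °C, then genotype and assay several subclones. Because these inherit any founder mutations, include independent reassortants and the reciprocal genotype if archived. Until they agree, report PB2 as implicated at most, with mixture and mutation unexcluded.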